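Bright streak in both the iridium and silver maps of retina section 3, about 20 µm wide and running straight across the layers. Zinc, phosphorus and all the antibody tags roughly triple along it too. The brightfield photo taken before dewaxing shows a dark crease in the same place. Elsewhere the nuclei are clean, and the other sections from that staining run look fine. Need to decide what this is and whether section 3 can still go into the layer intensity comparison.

This is a fold in the section. The crease was there before dewaxing, so it predates staining, and endogenous zinc and phosphorus rise along with all the labels. A roughly threefold increase is just what I'd expect where a pleat stacks three thicknesses of tissue.

Section 3 can stay in the comparison with the fold masked out. I'll draw the mask from the brightfield crease and the phosphorus map, add about 10 to 20 µm on each side, and apply it to every channel before normalization or layer averaging. A profile across the streak will show whether that margin reaches baseline. I won't divide the streak by three, because the folded tissue is displaced and may not have stained evenly.

Since it crosses the layers, each should lose only a short stretch. I'll draw layer boundaries separately on either side in case they are offset, treat masked pixels as missing rather than zero, and compare mean intensities at matched retinal positions.

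As a final check, the two sides should agree about as well as neighboring stretches in the other sections. I'd only substitute an adjacent section if too little flat retina remains in the region I need. I'll record the exclusion and use the same rule for any other folds.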